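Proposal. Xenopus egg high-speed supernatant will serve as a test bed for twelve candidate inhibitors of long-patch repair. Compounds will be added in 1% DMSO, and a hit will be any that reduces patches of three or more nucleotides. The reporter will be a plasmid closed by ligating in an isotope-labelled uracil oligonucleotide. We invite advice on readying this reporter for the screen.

Review. The reporter's geometry will be a by-product of its synthesis. Geometry can determine which route a substrate takes, and a screen cannot detect inhibition of a route that is barely used.

Ligated circles are relaxed, and egg extract gives them few patches over two nucleotides when the sequence downstream of the lesion is GC-rich. Your solvent control could sit near zero, making effective compounds look inactive. Negative supercoiling lifts the longer class to about two-thirds, probably by influencing protein recruitment before incision.

After exonuclease cleanup, incubate the reporter with gyrase and ATP for about three hours at 37°C, keeping a mock-treated portion. Phenol-extract and precipitate both, and verify supercoiling on an intercalator-free gel. Compare them in DMSO alone, then screen on the supercoiled form once it shows a substantial long-patch signal.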